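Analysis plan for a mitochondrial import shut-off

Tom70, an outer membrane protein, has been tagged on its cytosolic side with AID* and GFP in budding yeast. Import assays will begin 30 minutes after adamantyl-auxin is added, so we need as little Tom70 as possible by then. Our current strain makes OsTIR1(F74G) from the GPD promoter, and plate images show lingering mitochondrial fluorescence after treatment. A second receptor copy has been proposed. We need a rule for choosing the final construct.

We will lower receptor expression before considering another copy. The moderate ADH1 promoter is already sufficient, whereas the very strong GPD promoter can leave more target after treatment and destroy more beforehand. A second copy could worsen both problems.

Matched ADH1, RNR1 and GPD strains will be given 0.5 µM adamantyl-auxin while growing and measured at 0, 15, 30, 60, 90 and 120 minutes. With F(t) as their signal, B as untagged background and N as the signal from tagged cells lacking receptor, basal loss is 1 − (F(0) − B)/(N − B). The surviving fraction is (F(t) − B)/(F(0) − B).

The chosen strain will be the one with least Tom70 at 30 minutes and tolerable basal loss, which we expect to be ADH1. For proteins around the 80th to 90th abundance percentile, it can achieve roughly 90% removal by then and over 95% within an hour. These expectations rest on a handful of proteins, so our side-by-side measurements will govern the choice.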